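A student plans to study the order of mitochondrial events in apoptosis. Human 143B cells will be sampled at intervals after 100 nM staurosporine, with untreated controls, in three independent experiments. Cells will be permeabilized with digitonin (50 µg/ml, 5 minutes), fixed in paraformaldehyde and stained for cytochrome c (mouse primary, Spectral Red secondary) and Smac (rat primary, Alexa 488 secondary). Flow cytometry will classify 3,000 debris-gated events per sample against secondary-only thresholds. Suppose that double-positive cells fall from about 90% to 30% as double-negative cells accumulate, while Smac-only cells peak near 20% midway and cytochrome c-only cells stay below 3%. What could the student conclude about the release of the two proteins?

I start with what this assay relies on. It was built around cytochrome c in cultured mammalian cells, and it needs a plasma membrane that digitonin opens, mitochondria that it spares, and a protein that washes away once released. I see no reason for 143B cells to differ in the first two respects. Positive staining then means retention, so a Smac-only cell has lost its cytochrome c but kept its Smac.

Does Smac have the third property? It is a larger dimer and binds IAPs, so it might linger after release and mimic mitochondrial retention. But it is soluble, and five minutes in digitonin normally lets considerably larger proteins escape. A consistent washout failure would also make Smac-only cells accumulate as apoptosis proceeds. Instead they peak and decline while double negatives build up, which shows that Smac can be cleared.

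I also wonder about the thresholds, since a brighter Smac stain would need to fall further to cross its secondary-only cutoff. If both proteins left together within minutes, however, very few cells in a population dying over hours would be caught between the two cutoffs. To explain 20%, about a third of all the cells that eventually respond, residual Smac would have to remain above threshold for a long time and then disappear. That is possible, but it requires substantial retention, so I think staining differences are more likely to shift the size of the peak than to create it. Imaging the Smac-only cells for mitochondrial puncta would check this directly.

I would conclude that, in staurosporine-treated 143B cells, cytochrome c tends to leave the mitochondria before Smac, with cells passing from double-positive through Smac-only to double-negative and little sign of the reverse order. These population snapshots establish the order of detectable loss, without giving an exact delay, proving that every cell follows it, or demonstrating separate release channels.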